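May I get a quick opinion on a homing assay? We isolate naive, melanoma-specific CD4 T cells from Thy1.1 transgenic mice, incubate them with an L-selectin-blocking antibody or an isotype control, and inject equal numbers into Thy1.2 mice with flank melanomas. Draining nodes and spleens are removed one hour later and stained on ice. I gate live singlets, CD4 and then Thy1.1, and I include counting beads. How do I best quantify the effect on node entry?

Keep your gates and turn the donor events into absolute numbers per organ. Multiply each event count by beads added over beads collected, then scale up for the portion of tissue you stained. Absolute numbers matter because tumour-draining nodes vary in size, which shifts percentages even when entry is unchanged.

Putting CD4 ahead of the congenic marker causes trouble when activated, tumour-specific cells have spent days with persistent antigen. Many can then be CD4-negative, and omitting them lowers counts and skews the functional profile away from cytotoxicity. Your cells are naive and are recovered after one hour, which leaves no time for that population to develop. The CD4 gate will capture them.

Set the Thy1.1 cutoff on tissue from an uninjected host and apply it to both groups. Compare node counts with each mouse as one replicate, and express inhibition as 100 × (1 − mean blocked count/mean isotype count). Show the spleen counts alongside. Splenic entry does not require L-selectin, so they help distinguish blocked homing from poor injections or clearance of antibody-coated cells.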